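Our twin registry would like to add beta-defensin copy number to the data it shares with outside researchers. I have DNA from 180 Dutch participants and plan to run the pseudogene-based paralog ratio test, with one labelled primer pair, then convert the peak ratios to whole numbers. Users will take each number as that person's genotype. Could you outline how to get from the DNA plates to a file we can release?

Each peak ratio arises from the repeat copies your primers manage to amplify, measured against a reference site. A copy with a blocking variant at a primer site contributes nothing. A five-copy person then looks just like a four-copy person, with high confidence and on every rerun. With your assay in Europeans, expect about a tenth of the calls to be short by one.

For a file of genotypes, use multiplex ligation-dependent probe amplification (MLPA). It needs more DNA and is slower and dearer, but its multiple probes pick up the missing copy.

1. Set up 10 probes in the cluster alongside 25 single-copy reference probes.
2. Process 30–50 samples at a time, with 2-, 4-, 6- and 8-copy reference DNAs.
3. Assign counts by clustering, with a likelihood threshold of 0.6.

Add a column naming the assay behind each entry. Leave any unconfirmed ratio call at its measured value, worded as "4 detected, 5 not excluded". Release a bare integer only where multiple markers support it.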